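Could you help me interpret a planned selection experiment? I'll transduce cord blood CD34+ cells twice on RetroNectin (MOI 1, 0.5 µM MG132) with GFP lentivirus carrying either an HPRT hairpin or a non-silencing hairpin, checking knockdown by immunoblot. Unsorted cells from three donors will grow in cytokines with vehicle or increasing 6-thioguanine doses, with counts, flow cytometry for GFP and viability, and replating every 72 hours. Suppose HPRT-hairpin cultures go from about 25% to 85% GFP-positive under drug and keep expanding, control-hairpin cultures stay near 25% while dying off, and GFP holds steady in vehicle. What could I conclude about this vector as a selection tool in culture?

Selection with 6-thioguanine was developed largely in continuously dividing cell lines. It relies on HPRT to activate the drug, on DNA replication to incorporate it, and on mismatch repair to turn that incorporation into cell death. Cord blood CD34+ cells have HPRT and functional mismatch repair. Although mostly quiescent when isolated, they cycle readily in cytokines, and the dying control cultures would confirm that the whole pathway operates.

Transduction or MG132 might conceivably blunt damage responses and produce general resistance. However, control cells receive the same treatment and die without GFP enrichment, which excludes a meaningful procedural effect. An off-target action of the HPRT hairpin on mismatch repair is not strictly excluded, but it would have to be strong enough to sustain growth under drug. That is unlikely beside confirmed depletion of the enzyme that activates the drug. A second hairpin would formally settle the mechanism.

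The GFP percentage could also rise through a drug-independent growth advantage, or merely through slower death. Stable GFP in vehicle rules out the former, and continued expansion rules out the latter.

These results would show that the vector confers 6-thioguanine resistance and works as a selection tool in cultured cord blood cells, very probably through HPRT knockdown. Moving from 25% to 85% represents a seventeenfold rise in the ratio of marked to unmarked cells, with no evident growth penalty in vehicle. The conclusion applies to the proliferating progeny of CD34+ cells, while selection of engrafting stem cells would need transplantation experiments.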